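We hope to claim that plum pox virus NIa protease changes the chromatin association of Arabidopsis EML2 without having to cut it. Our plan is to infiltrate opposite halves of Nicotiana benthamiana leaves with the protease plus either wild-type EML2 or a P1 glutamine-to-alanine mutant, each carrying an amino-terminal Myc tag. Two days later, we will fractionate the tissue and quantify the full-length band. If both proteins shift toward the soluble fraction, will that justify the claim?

EML2 with alanine at P1 is still cleaved by plum pox protease in leaves, although less efficiently than wild type. Both halves of your leaves could therefore contain cut EML2, and a shared shift would not justify the claim. Measuring only the full-length band would hide the problem.

Add a carboxy-terminal tag, because one fragment may accumulate poorly. Using your two-day schedule, express each substrate with active protease and with a catalytically dead version. Blot total extracts for both tags and examine the whole lane. You can keep a mutant that produces no fragments while wild type is cut well. Expect this one to produce fragments near the wild-type sizes with active protease only, which rules it out.

Your first replacement should have alanine at both P2 and P1, in the long isoform expressed from pBINplus. That construct shows no detectable cleavage with turnip mosaic protease, but it needs its own test with yours. Run it through the same comparison, and start fractionating once you have a mutant that passes.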